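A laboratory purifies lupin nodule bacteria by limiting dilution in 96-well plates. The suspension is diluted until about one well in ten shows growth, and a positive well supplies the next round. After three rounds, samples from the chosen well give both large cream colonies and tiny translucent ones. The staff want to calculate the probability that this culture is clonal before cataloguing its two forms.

Start with what enters a well. Viable particles arrive at random with mean m, so the positive fraction is 1 − exp(−m). Here m is about 0.105, and

P(one particle | growth) = m exp(−m) / [1 − exp(−m)] ≈ 0.95.

However, a particle can contain several cells. If a fraction f of particles carries two organisms, then

P(one unmixed particle | growth) ≈ 0.95(1 − f).

Dilution lowers m but need not lower f, which counts of positive wells cannot reveal. Partners may also reassociate between rounds. Persistence of both forms therefore cannot establish dimorphism, and the remedy must reduce f by breaking particles apart.

Vortex one colony at top speed for five minutes in buffer with sodium deoxycholate. No dose or advantage over vortexing alone is established, so run a dilute series and a detergent-free tube. Use a dose both types survive, because killing one would imitate separation. Plate dilutions, wait at least seven days, and propagate several colonies per type. True-breeding lines with distinct, reproducible BOX-PCR patterns indicate two strains. Genetically matching lines that still regenerate both forms support dimorphism.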